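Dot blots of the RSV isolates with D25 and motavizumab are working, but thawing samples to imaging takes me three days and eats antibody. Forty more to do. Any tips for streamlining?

I'd batch all forty onto one pair of membranes, one per antibody, and shorten the incubations so that it fits into a day. Try the shorter protocol first on a few isolates you've already blotted, including a weak one, with your usual primary concentration and twofold and fourfold less.

Thaw the samples once, array them in a 96-well plate at about 20°C, and promptly use a multichannel to spot 1 to 2 µL in duplicate onto nitrocellulose in the cabinet. Include a reference virus dilution series and uninfected culture material on each membrane. Dry for 15 to 30 minutes, block for 30 to 60, and give the primary one hour at room temperature. Follow with three five-minute washes, 45 to 60 minutes in secondary, three more washes and imaging. That comes to about five hours.

Most of the antibody saving comes from volume. A plate-sized membrane needs only 3 to 5 mL in a sealed bag with the bubbles pushed out, and 0.5 to 1 µg/mL is a reasonable starting point. Diluted primary can usually be reused two or three times within a week at 4°C, provided the reference signal holds. If weak isolates disappear with the short incubation, keep just the primary overnight and you'll still finish the next morning.

Keep thawing and drying times consistent, and avoid heat, SDS and methanol, because D25 needs prefusion F, whereas motavizumab binds both conformations. Don't park thawed isolates in the fridge either, since some lose prefusion F faster at 4°C than at 20°C. If earlier samples spent a day there, recheck any low D25 ratios from fresh aliquots. Use unsaturated exposures and normalise each signal to the reference on its own membrane before taking the ratio. It's worth spotting a spare pair of membranes while the samples are out, so a mishap that day doesn't cost another thaw.

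A vacuum manifold is better if your samples are dilute, since you can load 50 to 100 µL per spot. If this becomes routine, an ELISA would be easier to quantify, but I wouldn't develop one for only forty isolates.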